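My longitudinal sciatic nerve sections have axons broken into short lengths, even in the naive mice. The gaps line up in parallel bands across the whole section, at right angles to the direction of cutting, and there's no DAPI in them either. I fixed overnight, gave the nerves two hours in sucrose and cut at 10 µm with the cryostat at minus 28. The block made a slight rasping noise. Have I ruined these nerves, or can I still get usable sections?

You probably haven't ruined them. Parallel gaps at right angles to the cut, with no DAPI and a rasping block, are chatter, meaning the sections are cracking at the blade. The remaining tissue should be usable. Minus 28 is the likeliest cause, with the short sucrose step adding to the brittleness.

Work through these in order, using a naive nerve:

1. Warm the block. Set the chamber and specimen head to about minus 20 and allow 30 minutes to equilibrate. If it still rasps, try minus 18. For a quick test, hold a gloved thumb on the face for a few seconds and cut again. If the next section or two improve, temperature is your problem.
2. Remove any vibration. Fit a fresh blade, tighten the blade holder and specimen clamp, and check that the block is firmly bonded to the chuck. Trim away the damaged face and cut slowly and evenly. If the bands are unchanged by warming, look hardest here, including the clearance angle.
3. Change the cut. Try 12 to 14 µm, and turn the block so that the nerve meets the blade at a slight angle.
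4. Re-embed if it still shatters. Thaw the block in cold PBS, rinse off the OCT and leave the nerve in 30% sucrose at 4°C until it sinks, at least overnight. Embed it straight and flat in fresh OCT and freeze quickly in isopentane chilled with dry ice. This helps cutting, although it won't repair any existing ice crystal holes.

Check a few unstained sections under phase contrast or with the condenser stopped down before spending antibody. You want continuous, gently wavy fibres with no transverse bands. Don't score fragmentation on the sections you already have, because the cracks will be counted as degeneration.

For future nerves, overnight sucrose should be routine, and drying sections onto charged slides for 30 to 60 minutes helps them stay attached.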